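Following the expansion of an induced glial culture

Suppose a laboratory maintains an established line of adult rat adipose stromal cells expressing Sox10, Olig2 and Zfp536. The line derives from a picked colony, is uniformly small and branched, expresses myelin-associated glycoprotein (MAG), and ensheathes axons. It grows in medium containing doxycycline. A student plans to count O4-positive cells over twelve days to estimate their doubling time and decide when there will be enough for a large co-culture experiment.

Count O4-positive cells in replicate wells at fixed intervals, using identical staining and sampling each time. Consistent counting matters most here, and O4 is a suitable marker.

O4 becomes misleading when it is asked to prove conversion. In adult rat adipose stromal cells, Sox10 alone yields dividing, O4-positive cells that remain flat and unbranched. New cocktails are therefore judged by small, branched, MAG-positive cells, against vector-only and Sox10-only controls, after at least three to four weeks. This line already has the shape, the marker and the ability to ensheathe axons. Moreover, with all three factors, O4 appears after the change in shape. Measuring its growth requires no new conversion test.

Begin by seeding equal numbers into enough wells to sample three on each of days 0, 3, 6, 9 and 12, taking day 0 as the day after plating. Choose a density that leaves room for growth.

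Feed on a regular schedule with the line's usual medium. A suitable one is Neurobasal plus B27, supplemented with doxycycline at 1 μg/ml, EGF and bFGF at 20 ng/ml each, and PDGF-AA and d-biotin at 10 ng/ml each. Doxycycline must remain present because the phenotype depends on it.

At each time point, stain for O4 and nuclei. Include a well without primary antibody to set the threshold, and keep the imaging settings constant. Count nuclei belonging to O4-positive cells in predetermined fields, then scale by area to obtain cells per well.

Plot the logarithm of the count against time. Over the straight portion, doubling time equals t × ln 2 / ln(N₂/N₁), where N₁ and N₂ are counts separated by time t. The time needed to reach a target is the doubling time multiplied by log₂(target number/current number), provided the cells are passaged before they become crowded.

The student should proceed with the O4 counts and book the co-culture for the date that this calculation gives.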